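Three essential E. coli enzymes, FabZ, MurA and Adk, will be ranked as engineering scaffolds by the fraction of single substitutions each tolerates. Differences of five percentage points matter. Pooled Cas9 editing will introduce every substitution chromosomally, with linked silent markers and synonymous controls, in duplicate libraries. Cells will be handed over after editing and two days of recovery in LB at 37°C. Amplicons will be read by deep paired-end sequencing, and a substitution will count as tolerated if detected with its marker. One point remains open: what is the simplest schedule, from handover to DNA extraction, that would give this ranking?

The schedule must make detection of a marked allele mean that its carrier can multiply. Extraction at handover would be simplest, and two days sounds ample for selection. However, an undiluted LB culture spends much of that time in stationary phase, and no dilution history is stated. A lethally edited cell can divide briefly on inherited enzyme, stop, and still supply amplifiable DNA. Deep sequencing would score that allele as tolerated.

Such carryover might be acceptable if it were equal across genes, but there is reason to expect otherwise. Loss of MurA blocks peptidoglycan synthesis and tends to lyse growing cells. Loss of Adk stalls nucleotide and energy metabolism, probably leaving intact cells, while FabZ loss has its own course of arrest and envelope damage. Differences in DNA persistence could plausibly exceed five percentage points. Duplicate libraries would reproduce this bias, and synonymous controls would not reveal it. Further growth with dilution is therefore needed.

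Other sources of false calls bear less on timing. Sequencing errors are constrained by paired reads and the required linked marker. Residual donor DNA carries both marker and substitution, but ordinary locus-specific amplification from outside the homology arms excludes it. In the opposite direction, prolonged competition would erase viable slow growers, which argues for limited outgrowth. Random loss during transfer is negligible, because each library holds only thousands of variants and a millilitre of dense culture contains around a billion cells.

The chosen schedule is two successive 1:100 dilutions into 100 ml LB at 37°C, each grown back to the handover density, followed by one extraction, identically for all libraries. This gives about thirteen generations within roughly a day and reduces nongrowing genomes about ten-thousandfold. As a precaution, detection should require a common minimum read frequency, so that stray surviving templates do not count. The need for outgrowth is very likely, although the exact number of generations is a judgement.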